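When you count cells, prepare an inoculum or make per-cell measurements with a yeast mutant that separates poorly, the way you grow it may decide whether one particle means one cell. In Candida albicans lacking the chitinase Cht3, homozygous mutants form clusters in YPD broth at both 30°C and 37°C, but show no evident separation defect on nutrient-poor Winge agar at 30°C. Particle counts from broth therefore mislead, as each cluster registers as one colony or cytometer event. With an average of m cells per particle, counts are about m-fold too low. At 37°C, clusters persist into stationary phase.

The clusters form because, without Cht3, mother and daughter cells stay attached in broth. Growth on Winge agar probably keeps the defect from appearing, though this is not established. The plates differ from YPD broth in having a solid surface, no peptone, and less glucose and yeast extract, so no single ingredient can be credited. Clusters might also form on plates and come apart during harvesting, leaving a mild defect that is easy to miss.

Before trusting a count, score cell bodies per particle under the microscope in a few hundred particles of the mutant and its own parent. If the mutant clusters, the first thing to try is the following preparation, copied whole before you vary its parts. Grow both strains on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, all w/v) at 30°C for 24 hours. Restreak onto fresh plates for another 14 hours, then collect, wash and resuspend in PBS. Do not add a broth subculture or substitute liquid Winge, which is used to induce filaments.

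To settle whether this works, grow both strains side by side on Winge agar and in YPD broth at 30°C, wash them identically and score them blind. The mutant should cluster in broth; if it does not, check the strain and your scoring. Don't assume that separation on Winge agar carries over to other agars, temperatures, plate ages or separation mutants, or lasts once growth resumes in liquid.

YPD broth is still right for demonstrating the defect, which Winge plates would hide. It is also fine for counting heterozygous mutants, which separate normally, and for bulk measurements expressed per dry wall weight.

When you need countable cells of the homozygous mutant, try Winge plates and let cells per particle decide. If the mutant matches its parent, use the suspension. If it still has more cells per particle, multiply particle counts by each strain's measured m, but don't treat the inocula or per-particle signals as equivalent.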